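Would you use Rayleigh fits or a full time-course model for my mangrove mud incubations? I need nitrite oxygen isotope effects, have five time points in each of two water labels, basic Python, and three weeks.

I'd use a simple time-course model, with Rayleigh plots as a first check. Nitrite exchanges oxygen with water, which biases Rayleigh slopes, and your two labels help separate exchange from fractionation. Three weeks is enough.

Spend the first few days plotting each label separately against the log of the fraction remaining. If the lines are straight and their slopes agree despite well-separated water values, exchange is small and Rayleigh fits will do.

Otherwise, track nitrite concentration and δ¹⁸O with SciPy's solve_ivp and fit with least_squares, weighting by measurement error. Fit only the consumption rate, one isotope effect and one exchange rate, letting starting values vary within their errors. Fit each label separately and pool only if they agree, since with fast exchange the label can magnify model errors and shift the fitted effect. If they still disagree across a range of fixed, shared exchange rates, favour the water nearest natural abundance and report the spread as model uncertainty.

Use measured water δ¹⁸O, since porewater dilutes the spike, and fix the equilibrium offset near 14‰ at room temperature. Test on simulated data first, then use week two for fitting and week three for uncertainties and writing.

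The main risk in mud is simultaneous nitrite production, so check nitrate and any δ¹⁵N data, and add a source only if you can constrain it. Five time points won't separate several sinks, so call the result a net isotope effect, which may include reaction with iron and diffusion limitation. If the parameters trade off badly, report a range, using a sterile control at matching pH, temperature and salinity as the lower limit on exchange, since cells can speed it up.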